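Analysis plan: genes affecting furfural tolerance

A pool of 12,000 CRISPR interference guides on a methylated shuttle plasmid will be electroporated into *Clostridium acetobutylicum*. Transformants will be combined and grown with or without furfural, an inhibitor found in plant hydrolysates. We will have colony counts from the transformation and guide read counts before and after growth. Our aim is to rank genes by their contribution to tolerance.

Reliable rankings require many transformants per guide, and conventional harvest near OD600 1 could leave guides missing by chance. We will therefore collect cells at OD600 0.2–0.25, growing fivefold more culture (320 mL) to compensate. They will receive two ice-cold anaerobic sucrose-phosphate washes and be resuspended in 1.6 mL. Yield may rise by orders of magnitude, but reports are inconsistent, so a pilot transformation will check this. Since division during recovery inflates colony counts, we will confirm guide representation by sequencing the starting pool before ranking any genes.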